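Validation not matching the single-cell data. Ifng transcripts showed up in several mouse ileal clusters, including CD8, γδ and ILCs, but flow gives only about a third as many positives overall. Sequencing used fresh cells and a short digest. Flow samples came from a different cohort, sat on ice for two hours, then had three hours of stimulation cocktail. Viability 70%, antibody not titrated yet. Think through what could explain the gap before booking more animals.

My best bet is that I'm comparing different things: Ifng transcripts don't guarantee protein, and these lymphocytes can hold untranslated message. Still, the untitrated antibody, ice delay and 70% viability could all lower detection, and the cohorts may differ.

First I'll compare existing data subset by subset with matching denominators, and confirm the cocktail contained brefeldin or monensin. A uniform shortfall would suggest a technical problem, while a selective one would suggest cell loss or the wrong stimulus.

Next I'll titrate on stimulated spare splenocytes, then split one short-digest ileum between immediate and delayed processing, comparing three and five hours of PMA/ionomycin. I'll add an IL-12 plus IL-18 well for RORγt− γδ cells and ILCs. Gut RORγt+ γδ cells make little IFN-γ unprimed, so if they fall short, I'll try three hours of IL-23 (40 ng/mL) before 3.5 hours of PMA/ionomycin with monensin. If the gap survives, I'll measure RNA and protein from the same preparation before booking a cohort.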